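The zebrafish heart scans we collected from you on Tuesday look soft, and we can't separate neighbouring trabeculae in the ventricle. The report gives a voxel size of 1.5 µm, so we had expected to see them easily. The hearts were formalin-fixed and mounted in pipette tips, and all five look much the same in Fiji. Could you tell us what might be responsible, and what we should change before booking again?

If the hearts were scanned in liquid without a stain, our best bet is low contrast, because fixed muscle absorbs X-rays much like the fluid between the trabeculae. The 1.5 µm figure is only the voxel size. True resolution is typically two to three times coarser even with good contrast.

For a quick check, open the full-resolution slices in Fiji and look at the wall of the pipette tip. If it's crisp while the heart is faint, contrast is the problem. Stain in 0.3 to 1% phosphotungstic acid in 70% ethanol for one to two days, after stepping up through graded ethanol. Overnight iodine is the better choice if you want histology afterwards, since it largely washes out.

If the tip is also blurred or doubled, the cause is more likely at our end, which would fit all five looking alike. A centre-of-rotation error can be corrected by reconstructing again, without a rescan. An X-ray spot enlarged by high tube power needs a rescan at lower power with longer exposures. We'll check both against Tuesday's data before you book.

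If the tip is sharp but the heart has doubled or streaked edges, it probably moved or shrank during the scan, which we can check by comparing projections from the start and end. Seat each heart gently in the taper, or set it in 1% low-melting agarose after staining. Seal both ends, remove bubbles and allow an hour for it to settle.

Finally, trabeculae can be pressed together in a contracted ventricle or masked by trapped blood, which also takes up stain. For new hearts, rinse in heparinised PBS and relax them in about 100 mM potassium chloride before fixing.

We suggest staining one of the existing hearts and running a single test scan before committing the rest. If the finest trabeculae still merge, synchrotron phase contrast or confocal imaging of cleared hearts would be the next step.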